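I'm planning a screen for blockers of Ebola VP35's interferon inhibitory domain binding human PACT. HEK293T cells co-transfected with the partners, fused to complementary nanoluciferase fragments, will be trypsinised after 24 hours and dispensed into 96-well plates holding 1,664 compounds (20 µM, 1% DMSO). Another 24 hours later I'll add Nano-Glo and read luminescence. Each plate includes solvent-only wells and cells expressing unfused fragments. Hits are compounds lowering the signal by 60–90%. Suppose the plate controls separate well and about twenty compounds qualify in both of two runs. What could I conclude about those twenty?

The light in each well depends on how many living cells remain, how much of each fusion they contain, how often the fragments meet and how well the assembled enzyme turns over substrate. VP35 binding to PACT is only one contributor. Your solvent and unfused-fragment wells establish the assay window, but they don't show which contributor a compound has changed.

The largest concern is loss of cells or fusion protein. Freshly trypsinised cells must recover and keep expressing both constructs through 24 hours at 20 µM. Killing 60% of them would produce a hit, and so could a milder block of expression, since roughly halving both partners can cut complementation by up to about three quarters. Compounds could also inhibit nanoluciferase or the assembly of its fragments directly. Your 90% ceiling excludes the most drastic cases but retains partial toxicity and partial inhibition.

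Now imagine that the library contains no true blockers. Twenty compounds are only 1.2% of 1,664, and toxic or interfering compounds can easily reach that frequency at this concentration. They would also repeat in both runs, on plates with excellent controls. Your proposed result is therefore just what you could see with no disruption of binding at all.

You could conclude that these twenty reproducibly lower the reporter signal, and I would expect most to do so for reasons other than blocking the interaction. Retest them across doses alongside a viability assay, full-length nanoluciferase and an unrelated interacting pair carrying the same fragments, all with the same timing. Check both fusion levels by immunoblot, and add compound just before reading to expose immediate enzyme inhibition. Those that selectively lower the VP35–PACT signal become candidate blockers, to be confirmed without luciferase by co-immunoprecipitation or a purified-protein binding assay.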